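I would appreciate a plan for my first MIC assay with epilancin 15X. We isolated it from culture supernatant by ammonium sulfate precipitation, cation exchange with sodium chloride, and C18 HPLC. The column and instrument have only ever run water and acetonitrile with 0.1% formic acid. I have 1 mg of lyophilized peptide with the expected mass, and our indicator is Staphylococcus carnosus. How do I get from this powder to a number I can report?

You can dissolve this powder directly in sterile water and run a standard broth microdilution.

The thing to check with an epilancin is whether it has met trifluoroacetic acid (TFA). When it has, trifluoroacetate stays with the basic residues through drying and can make the MIC misleadingly high, which calls for at least three lyophilizations from 2 mM HCl. Your peptide came from a culture and was chromatographed in formic acid, so no step introduced trifluoroacetate. An exchange would only cost you most of a week and part of your milligram.

1. Make the aqueous stock and determine its peptide concentration, for example by amino acid analysis. Powder weight includes moisture and counterions.
2. Dilute some stock to 40 µM in brain-heart infusion broth.
3. Prepare twelve twofold concentrations, starting with that solution, in a low-binding plate. Leave 50 µL in each well and set up three replicate rows.
4. Dilute a fresh S. carnosus culture to 2 × 10⁵ CFU/mL in the same broth, and add 50 µL per well. This gives 10⁵ CFU/mL and a peptide range of 20 to about 0.01 µM.
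5. Add growth controls without peptide and sterility controls without cells. Plate a diluted sample of the inoculum to confirm its count.
6. Cover the plate and incubate it for 18 hours at 37 °C.
7. Provided that the controls behave, read the MIC as the lowest concentration with no visible growth.
8. Repeat with independent cultures on two more days, and report the median and range along with your purification conditions.

Expect a value in the neighborhood of 0.16 µM, the benchmark for the chloride salt under these conditions. One well either way is normal scatter. If yours is far higher, examine the stock concentration, peptide purity, and inoculum density.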